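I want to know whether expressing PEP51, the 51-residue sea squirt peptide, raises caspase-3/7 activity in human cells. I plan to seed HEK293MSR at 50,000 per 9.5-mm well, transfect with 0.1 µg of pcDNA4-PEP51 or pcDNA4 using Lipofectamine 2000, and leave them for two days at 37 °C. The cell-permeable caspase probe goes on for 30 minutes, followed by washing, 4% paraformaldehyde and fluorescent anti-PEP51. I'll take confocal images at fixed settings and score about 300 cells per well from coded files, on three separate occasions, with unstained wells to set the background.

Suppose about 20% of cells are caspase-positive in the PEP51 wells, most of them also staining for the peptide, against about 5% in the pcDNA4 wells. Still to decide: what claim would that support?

My first thought is that Lipofectamine and plasmid DNA can activate caspases by themselves. But the pcDNA4 wells receive the same reagent and DNA dose, so that stress is already included in their 5%. To explain 20%, the PEP51 preparation would have to be far more toxic for some unrelated reason, which seems unlikely with comparably purified plasmids at only 0.1 µg. The overlap with peptide staining fits an effect in expressing cells, although the vector comparison carries most of the weight.

I also wonder about dying cells detaching during the washes. That would mostly remove positives and understate the difference. To create a fourfold gap, the controls would have to lose their dying cells much more readily, and I see no reason for that.

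I'd therefore claim that expressing PEP51 raises caspase-3/7 activity in HEK293MSR cells, increasing the probe-positive fraction about fourfold, or 15 percentage points, over empty vector at two days. That is consistent with promoting apoptosis. It doesn't establish direct activation of the enzymes, dependence on this exact sequence, or the peptide's normal role in the sea squirt, but the question as posed would be answered yes.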